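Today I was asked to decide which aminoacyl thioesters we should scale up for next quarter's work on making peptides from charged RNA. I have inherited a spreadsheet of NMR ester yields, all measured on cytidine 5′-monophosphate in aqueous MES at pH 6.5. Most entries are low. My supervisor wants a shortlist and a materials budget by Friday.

A 5′-phosphate monoester strongly suppresses this reaction, probably by making the diol less acidic. RNA's terminal residue has a diester, which reacts more like a bare nucleoside, so these low entries may hide good donors.

Before budgeting, I will rerun them for at least a day on unprotected cytidine, whose 5′-hydroxyl should barely react. I will shortlist by the share of total H1′ signal belonging to the 2′-, 3′- and bis-esters. Other groups' results are inconsistent, so I will check a leading donor on cytidine, the monophosphate and duplex RNA.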